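In plastic flow cells run for three days under gentle flow (2.4 ml/h, 1 × 4 × 40 mm channels) and then flushed, bacterial mutants unable to make the stress signal (p)ppGpp leave only residual aggregates where their parents build structured biofilms. The remaining cells are often filamentous or stain as dead. They reportedly look unattached and can be cleared by faster flow, although a routine flush still leaves aggregates.

It is natural to score everything in the image as biofilm. If the residue is loose cells that the flow fails to remove, this would make a severe defect look partial. That explanation is unproven. The residue could instead be real but fragile biofilm, in which case flushing would exaggerate the defect. By default, report it as residual aggregates and treat mutant and parent channels identically.

1. Confirm that the mutant grows planktonically in the same medium and that complementation restores biofilm.
2. Stain with SYTO 9 and propidium iodide (1:5) to see dead cells and filaments. Do not read death as detachment, since Pseudomonas aeruginosa cells treated with an anti-biofilm peptide can stain as dead while still bound to the surface.
3. Check whether flushing matters in channels you are already running. Take a short time-lapse and a z-stack of marked mutant and parent fields at the growth flow. Flush identically, well above that flow but sparing the parent's structures, and image those fields again. If the mutant-to-parent biomass ratio barely changes, you can skip the flush. If it falls, report both values. Describe drifting cells as unattached and lost stationary clumps as easily dislodged, since these could be either merely settled or weakly attached.
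4. If drifting cells inflate the count, first try raising the flow in every channel after three days, before imaging. This is workable, but not known to be more accurate. A pump setting of 90 rpm is one example, but flow depends on the pump and tubing, so record your own rate in ml/h and the duration.

Residual aggregates occur in (p)ppGpp mutants of at least some P. aeruginosa, Escherichia coli, Salmonella and Staphylococcus aureus strains. Under other conditions, such mutants reportedly sometimes form attached monolayers. With other mutants, surfaces, media, temperatures, flows or biofilm ages, run the same check before trusting either image. Call the defect partial only if residue stays in place on the surface through the flush, and do not call biofilm absent just because a flush removes it.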